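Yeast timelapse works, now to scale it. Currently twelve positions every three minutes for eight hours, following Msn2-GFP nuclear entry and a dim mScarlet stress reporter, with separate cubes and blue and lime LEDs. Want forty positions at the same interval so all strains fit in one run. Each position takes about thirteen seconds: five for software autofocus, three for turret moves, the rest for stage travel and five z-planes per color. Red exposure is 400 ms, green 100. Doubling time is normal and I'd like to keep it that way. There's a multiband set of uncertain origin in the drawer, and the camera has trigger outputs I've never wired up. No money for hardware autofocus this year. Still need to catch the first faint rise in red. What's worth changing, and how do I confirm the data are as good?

Forty positions allows 4.5 seconds each, which is tight but plausible without hardware autofocus.

1. Autofocus on three or four reference positions per round and apply the fitted drift to a stored focus map. That averages about 0.5 seconds per position. Warm the stage for an hour first.
2. Use the multiband set to eliminate turret moves, but keep a single-band exciter on each LED. Lime LEDs emit some blue, which a multiband exciter passes, making nuclear Msn2-GFP look like early red induction. Their violet peak near 425 nm can get through even a single-band exciter, so add a 450 nm longpass to the lime LED unless you have verified that your optics block it.
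3. Try three z-planes, keeping red at 400 ms. Total exposure falls from 2.5 to 1.5 seconds without raising intensity.
4. Gate the LEDs from the camera's exposure output and shorten the stage route. Travel and overhead must fall to about two seconds, giving four overall.

To validate, stress a GFP-only strain and confirm that red stays flat as Msn2 enters the nucleus. Then image the same weakly induced cells with both configurations, comparing red signal over background noise and nuclear localization scores. Finish with an eight-hour run, checking focus, red onset and doubling time.

If the multiband set fails, keep your cubes and image all positions in green, then all in red. If time is still short, take red at half the positions each round, since mScarlet matures slowly.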